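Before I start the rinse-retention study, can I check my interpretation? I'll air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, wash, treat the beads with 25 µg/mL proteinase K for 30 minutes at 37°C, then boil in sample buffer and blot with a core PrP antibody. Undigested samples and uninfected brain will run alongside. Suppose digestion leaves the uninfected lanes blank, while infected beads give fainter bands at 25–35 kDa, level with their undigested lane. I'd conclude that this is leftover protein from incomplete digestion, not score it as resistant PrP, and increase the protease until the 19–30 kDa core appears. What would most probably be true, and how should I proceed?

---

What would incomplete digestion look like? It could leave full-length PrP at 25–35 kDa, just as you suppose. But normal PrP on the uninfected beads disappears under the same treatment. So the protease is active, and drying alone does not protect enough normal PrP to see. Infected brain holds more total PrP, so a loading effect remains possible. Still, the survival is specific to infection.

Could the bands be the protease itself? Proteinase K runs near 29 kDa and can cross-react on blots. But it would then appear in the digested uninfected lanes too, and those are blank.

Could resistant PrP be present without giving the usual core? I think so. The shift to 19–30 kDa requires the protease to reach and trim the flexible N-terminus. That happens readily in suspension. Here, aggregates have been dried onto steel. Adsorption and tight packing could shield the N-terminus along with the core. Exposed material could be degraded or released into the digest, while protected molecules stay whole until boiling. That would give fainter bands level with the undigested lane, which is what you describe.

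Would more protease settle it? Probably not. If access is the limit, the core may never appear on the beads. Harsher digestion could instead strip or destroy the remaining signal. You would then score contaminated steel as clean, which is the worst error for a retention study.

My reading is that these bands most probably represent disease-associated, resistant PrP that stayed untrimmed on the surface. I am moderately confident of that, and less sure of the mechanism. Keep the present digestion and provisionally score the infection-specific signal as retained resistant PrP. As one check, digest a comparable amount of the same homogenate in suspension, with clean beads present. A normal core there would show that the dose is adequate and point to drying on steel as the cause of the missing shift.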